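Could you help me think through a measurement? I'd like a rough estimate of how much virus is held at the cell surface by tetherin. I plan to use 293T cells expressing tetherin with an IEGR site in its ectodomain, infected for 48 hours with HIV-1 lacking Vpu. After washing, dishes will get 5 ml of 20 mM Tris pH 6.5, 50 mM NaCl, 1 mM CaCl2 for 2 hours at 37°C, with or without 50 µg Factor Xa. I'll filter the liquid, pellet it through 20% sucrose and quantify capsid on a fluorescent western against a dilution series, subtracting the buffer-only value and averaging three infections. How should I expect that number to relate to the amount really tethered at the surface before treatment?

Your blot responds to capsid that passes the filter and pellets through sucrose, whatever released it. Without tethered virus, you would expect similar signals with and without enzyme. The hypotonic buffer may swell or detach some 293T cells, but filtration removes cells, the cushion excludes most soluble Gag, and subtraction covers shared background.

Could Factor Xa free particles by cutting something else? It is not perfectly specific, but it would have to sever most attachments holding a particle, which is unlikely compared with cutting an accessible IEGR site. Cells expressing tetherin without the site would confirm this.

Virions budding during treatment could also inflate the difference, since they escape with enzyme but stay tethered without it. However, two hours in nutrient-free buffer should add little to a pool accumulated over many hours. Working the other way, particles held by even one uncut tether can remain attached, some are internalized, and others are lost during filtering and pelleting.

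Expect a usable rough estimate that probably falls below the true surface amount. Quantify the p24 band within the linear range, and carry a known amount of free virus through filtration and pelleting to correct for recovery. Report it as protease-releasable surface capsid, which excludes virus already in endosomes.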